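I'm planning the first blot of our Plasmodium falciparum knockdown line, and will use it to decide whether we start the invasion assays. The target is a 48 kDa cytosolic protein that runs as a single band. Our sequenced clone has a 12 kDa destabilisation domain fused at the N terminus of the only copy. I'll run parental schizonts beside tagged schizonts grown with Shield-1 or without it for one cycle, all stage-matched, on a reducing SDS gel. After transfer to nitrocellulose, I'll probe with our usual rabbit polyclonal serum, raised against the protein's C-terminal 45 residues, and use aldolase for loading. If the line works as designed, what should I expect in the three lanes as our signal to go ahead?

The native protein is 48 kDa and the domain adds 12, so the fusion should run near 60 kDa. Because the clone is sequenced and its only copy is tagged, I have no reason to expect native protein in either tagged lane. Shield-1 stabilises the domain, so withdrawing it should send the fusion to the proteasome.

The serum recognises the opposite end from the tag, and SDS and reducing agent unfold the protein, so masked epitopes seem unlikely. They also release Shield-1, which therefore should not shift the band. The serum would reveal a product that had lost its tag or started at a downstream methionine, and that could preserve function. Nothing here suggests either, though, and the proteasome normally consumes the whole fusion.

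Shield-1 can also slow parasite development, which could mimic a change in abundance, but matching stages largely removes that concern. Its solvent should be too dilute to matter. If I release the parasites with saponin, their cytosol should stay inside while most haemoglobin washes away. Aldolase runs near 40 kDa, far enough below both forms to resolve, and nitrocellulose should retain all three well.

One cycle without ligand ought to allow substantial depletion, since existing fusion becomes unstable along with newly made protein. These domains are leaky, however, so a faint residual band would be unsurprising. Stabilisation can be incomplete too, so the treated lane need not quite match the parent.

I would start the invasion assays on seeing one 48 kDa band in the parent, a clear band near 60 kDa with Shield-1, and that same band much weaker or absent without it, ideally down by three quarters or more. Neither tagged lane should show the 48 kDa band, and aldolase should be similar throughout. My one precaution is to quantify unsaturated exposures. I am confident that this is the pattern of a working line, though whether the depletion impairs invasion remains for the assays to show.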